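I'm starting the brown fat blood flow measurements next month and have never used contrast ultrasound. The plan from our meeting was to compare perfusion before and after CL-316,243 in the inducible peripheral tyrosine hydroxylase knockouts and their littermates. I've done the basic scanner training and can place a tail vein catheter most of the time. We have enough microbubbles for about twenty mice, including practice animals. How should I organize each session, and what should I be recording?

Plan around anesthesia first. With body-wide sympathetic loss, it can blunt the CL response despite normal brown fat, probably because the heart and lungs can't keep up. Check whether this affects your line with awake calorimetry at 33 °C: 90 minutes of acclimation, saline to control for handling, then CL.

For imaging, run each mouse as its own control in one session, with knockouts and littermates interleaved and genotypes hidden. I'd use four for practice and eight per group, giving both groups the same induction treatment.

Warm the tail, place the catheter and confirm it flushes before preparing bubbles. Keep anesthesia consistent and core temperature near 37 °C. Isoflurane suppresses brown fat, so confirm a response in your practice mice. Pentobarbital is a fallback, but won't remove the genotype bias.

Clamp the probe over the interscapular pads in contrast mode and lock gain, depth and power. Infuse bubbles by pump, starting around 20 µL/min, and adjust dilution during practice to avoid shadowing. Once the signal plateaus, record three destruction and replenishment clips. Give CL at 1 mg/kg through a preplaced subcutaneous line, then repeat at a fixed time, around 20 to 30 minutes.

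Save raw clips and calculate plateau intensity, refill rate and their product (the flow index) from linearized data, including nearby muscle as a reference. Log weight, sex, time since induction, temperature, injected volumes, vial age, and especially heart rate and breathing before and after CL. Collect brown fat to confirm TH loss, and run respirometry on it fresh before blaming the tissue for low flow.

Bubbles float, so gently remix before every infusion. Also, CL bypasses the nerves, so a normal knockout response wouldn't mean the deletion failed.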